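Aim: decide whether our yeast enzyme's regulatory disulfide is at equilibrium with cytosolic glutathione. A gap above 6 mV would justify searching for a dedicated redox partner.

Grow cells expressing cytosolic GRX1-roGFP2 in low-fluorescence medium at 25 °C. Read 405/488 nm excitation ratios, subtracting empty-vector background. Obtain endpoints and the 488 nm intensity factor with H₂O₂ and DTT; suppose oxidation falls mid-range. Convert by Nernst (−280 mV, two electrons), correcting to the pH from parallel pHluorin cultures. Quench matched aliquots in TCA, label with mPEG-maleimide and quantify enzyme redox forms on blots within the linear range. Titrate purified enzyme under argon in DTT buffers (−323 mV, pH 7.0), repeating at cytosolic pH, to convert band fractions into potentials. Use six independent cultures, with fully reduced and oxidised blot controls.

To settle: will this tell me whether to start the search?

A 6 mV gap is small. For a two-electron couple at 25 °C, it corresponds to about a 1.6-fold change in the oxidised to reduced ratio, or a shift from 50% to roughly 61% oxidised. Systematic offsets of a few millivolts therefore matter, and six cultures will not average them away.

Several possible errors are already controlled. Background subtraction, endpoints and the 488 nm factor allow a proper estimate of probe oxidation, and a mid-range signal avoids saturation. The fused glutaredoxin couples the probe to glutathione. TCA limits thiol exchange after harvest, while linear blots and redox controls address labelling and detection. Unequal transfer of PEGylated bands should largely cancel if the titration is read on equivalent blots. An error of 0.1 pH unit is worth roughly 6 mV, but both potentials use the same measured pH and should shift largely together.

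The reference values do not cancel in this way. The enzyme's potential is tied to DTT at −323 mV, whereas the probe's is tied to an adopted midpoint of −280 mV. Nothing in the plan establishes that these numbers belong to the same scale under these conditions. Midpoints depend on the reference couple, its assigned potential, temperature and buffer, and a mismatch of roughly 5 to 10 mV is plausible. It would pass directly into the calculated gap, either creating apparent disequilibrium or hiding a real one. The peroxide and DTT endpoints cannot detect it, because they fix the signal range without locating the midpoint.

As written, the experiment carries a substantial risk of giving the wrong decision near the threshold. One change is needed: titrate purified GRX1-roGFP2 alongside the enzyme in the same DTT buffers, at 25 °C and cytosolic pH, and use that measured midpoint. Any error in the DTT value then drops out of the difference. A gap that clearly exceeds 6 mV, allowing for uncertainty, would give fairly confident grounds to start the search.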